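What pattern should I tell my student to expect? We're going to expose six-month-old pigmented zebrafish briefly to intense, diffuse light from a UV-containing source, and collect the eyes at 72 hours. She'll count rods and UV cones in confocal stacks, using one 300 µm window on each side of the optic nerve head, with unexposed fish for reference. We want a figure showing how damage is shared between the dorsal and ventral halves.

You're asking two small samples beside a landmark to represent two halves. That depends on the landmark being central. If it lies well inside one half, the sample meant for the other can include tissue from the first, and neither reveals how far the effect spreads.

The zebrafish nerve head is ventral, so her "dorsal" window will catch the central damage band, most of which belongs to the ventral half for rods. Expect rod loss in that window and little loss of either cell type in the other. The figure would suggest that ventral retina is spared. In fact, under these conditions, rod lesions reach several times farther ventrally than dorsally from the centre. UV cone lesions do favour the dorsal side, but also cover a substantial ventral area that her ventral window will largely miss.

Have her divide the retina at the midpoint of its arc, since using the nerve can turn the rod result backwards. She should image whole sections, trace from margin to margin, and mark half that length. UV cone borders will be sharp, while rods need a fixed cutoff, such as at least 50% less rhodopsin than at matching control positions. For each subtype, she should plot dorsal and ventral extent as percentages of the half-arc, paired by fish. If you also want the fraction of cells lost, place her counting windows at defined distances from that midpoint.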